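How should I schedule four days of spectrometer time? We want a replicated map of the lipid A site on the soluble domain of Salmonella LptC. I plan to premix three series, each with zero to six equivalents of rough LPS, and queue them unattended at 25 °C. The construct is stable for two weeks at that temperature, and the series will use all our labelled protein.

Ageing in the queue would be most people's concern, but two weeks of stability covers it.

What troubles me is committing every sample to one poorly soluble ligand. If little of a compound is accessible, every replicate is underdosed alike, and agreement makes the false negative convincing.

Without O-antigen, your LPS could yield three matching blanks and leave you no protein. Rough LPS can fail with the E. coli transport proteins even in detergent. That evidence is narrow, so for Salmonella it is a suspicion to test.

Spend day one on an attended pilot with smooth LPS, whose O-antigen improves dispersal even when only lipid A binds. Start at 0.1 mg/mL without detergent and inspect intensities before each addition, because some proteins lose domain-wide signal by 0.2–0.5 mg/mL, probably on micelles. If yours doesn't, continue to about 0.8 mg/mL. Prepare smooth-LPS replicates for the remaining days only once you see clustered shifts, however small and unsaturated.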